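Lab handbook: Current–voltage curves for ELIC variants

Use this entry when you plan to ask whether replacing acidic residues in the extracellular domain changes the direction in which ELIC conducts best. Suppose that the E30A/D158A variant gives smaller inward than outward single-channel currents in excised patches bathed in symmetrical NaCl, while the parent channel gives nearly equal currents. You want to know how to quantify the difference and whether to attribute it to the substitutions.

1. Note where the curve comes from. Weak inward current is a known artifact in simulations of ELIC5 restrained to its cryo-EM coordinates, where inward conductance falls about fourfold short. Those simulations need a period of free relaxation, followed by restraint to still-open snapshots. Your currents come from membrane patches, so no structural model or restraint enters the measurement, and the ordinary analysis applies.

2. Correct the voltage offset and confirm the sign convention. An offset makes nominally opposite voltages unequal, and a sign error exchanges inward and outward.

3. Measure open-channel amplitudes from the neighboring closed baseline. This removes leak and separates ion conduction from changes in how often the channel opens. Use openings long enough to reach full amplitude after filtering.

4. Calculate G = i/(V − Vrev) at matched positive and negative driving forces. The reversal potential, Vrev, should lie near zero because the solutions are symmetrical.

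5. Divide outward by inward conductance for each patch. A ratio above one indicates outward rectification, and pairing the values within a patch limits the effect of variation between patches.

6. Analyze the parent channel with the same settings, and summarize each construct across independent patches. Many openings from one patch do not substitute for independent replicates.

7. Show both conductances alongside their ratio. Readers need to see whether inward current has fallen, outward current has risen, or both have changed.

8. Assign the difference to the substitutions. Inward current in ELIC depends on acidic residues lining the lateral fenestrations, so weaker entry is physically reasonable, and the measurement stands whatever the atomic details may be. Report the outward rectification as a real property of E30A/D158A.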